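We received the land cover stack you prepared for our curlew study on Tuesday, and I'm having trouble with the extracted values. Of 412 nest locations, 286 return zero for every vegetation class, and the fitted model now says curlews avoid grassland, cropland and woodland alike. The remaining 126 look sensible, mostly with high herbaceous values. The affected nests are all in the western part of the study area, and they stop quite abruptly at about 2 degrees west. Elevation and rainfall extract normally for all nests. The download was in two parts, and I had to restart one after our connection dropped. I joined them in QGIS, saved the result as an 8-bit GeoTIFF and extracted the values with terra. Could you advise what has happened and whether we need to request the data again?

Most likely the western part is missing or incomplete after the interrupted download, and the gap was written as zeros when you merged or saved it. A sharp boundary at 2 degrees west, with normal elevation and rainfall, points to the land cover file rather than your nest coordinates. The model is reading those zeros as nests without vegetation, so please discard that fit.

You probably only need to download one part again, if that. To find out:

1. Open both original parts separately and click on a few affected nests with the QGIS Identify tool. Compare the file sizes or checksums with the source too.
2. If the western part is blank, truncated or gives read errors, download it afresh. Check also that you don't have two copies of the eastern part.
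3. If it holds sensible values, the join was at fault, through a missed input, a restricted extent or one part's empty margin overwriting the other. Set each part's NoData value correctly and rejoin them with terra::merge.
4. If the western values run from 0 to 1 while the eastern ones are percentages, saving as 8-bit rounded them away. This is less likely, and rescaling before joining fixes it.

For percentages, 8-bit is fine provided NoData is 255, so save with datatype = "INT1U" and NAflag = 255. Don't make zero the NoData value, because 0% cover is a real observation, and don't drop the 286 nests, which would leave you with an eastern study only.

Before refitting, sum all the cover classes and plot the result. A complete set should total about 100% across the land, with no seam. Then extract again for both the nests and the background points, since those will have been affected too.

Only if a fresh, complete download is still empty in the west does the stack need preparing again. In that case, send the file names, their extents and a few affected coordinates with your request.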